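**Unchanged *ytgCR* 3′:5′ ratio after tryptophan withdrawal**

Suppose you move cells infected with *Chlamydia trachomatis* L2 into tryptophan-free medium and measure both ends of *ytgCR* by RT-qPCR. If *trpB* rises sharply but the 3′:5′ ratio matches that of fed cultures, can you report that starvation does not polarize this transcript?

You cannot report that yet. Tryptophan-free medium induces *trpRBA* and can produce persistence without lowering this ratio, although indolmycin and interferon-gamma both lower it. Starvation markers therefore don't show that conditions suffice for polarity.

Repeat the experiment in one cell line on one schedule, using replete medium, tryptophan-free medium, and tryptophan-free medium plus 120 µM indolmycin, which blocks tryptophanyl-tRNA charging. Measure *trpB* and the ratio in every sample. If neither treatment lowers the ratio, troubleshoot. If both do, medium suffices. If only indolmycin does, keep it in your polarity experiments.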